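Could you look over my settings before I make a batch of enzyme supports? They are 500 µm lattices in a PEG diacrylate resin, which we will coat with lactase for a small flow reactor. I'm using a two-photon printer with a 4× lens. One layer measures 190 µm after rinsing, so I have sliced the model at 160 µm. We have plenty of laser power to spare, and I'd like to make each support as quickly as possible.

What catches my eye is that your 160 µm comes from a layer that never had to hold on to another. Much of its thickness may be barely crosslinked, so an overlapping stack can still slump, lose height or disappear in the rinse. Be prepared to end up near 30 µm. That is only a search guide, borrowed from another resin, and the mechanism is unconfirmed.

First, identify exposures at which lone layers survive. Use several of those powers and speeds to make small blocks 500 µm tall, sliced at 10, 20, 30, 40, 60, 80, 120 and 160 µm. Keep your intended line pitch, surface treatment and rinse.

Next, image the rinsed blocks in profile and compare their heights with the design. Take the coarsest slicing that repeatedly gives the right shape and size. If they are stunted, slice more finely. If they are whole but oversized, suspect overcuring.

Don't rely on your spare power, or on slow scanning, to bridge wide slices. Get your time back by increasing scan speed at the proven spacing, then photograph one lattice before and after rinsing before running the batch.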